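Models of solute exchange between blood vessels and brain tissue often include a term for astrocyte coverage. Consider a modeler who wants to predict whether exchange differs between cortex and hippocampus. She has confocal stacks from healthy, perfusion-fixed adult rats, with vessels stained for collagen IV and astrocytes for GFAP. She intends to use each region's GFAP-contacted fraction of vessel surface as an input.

Her predictions will inherit any error in the vessel outline. In this preparation, collagen IV staining often fades where GFAP wrapping is heaviest, removing the best-covered surface. If a fraction f is missed, true coverage = (1 − f) × visible-segment coverage + f × missed-segment coverage. Because f is unmeasured and could vary by region, an apparent difference in exchange could be a staining artifact. Before fitting the model, she should remeasure coverage on surfaces built solely from an independent vessel label, checked for continuity through dense wrapping and for preservation of GFAP staining.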